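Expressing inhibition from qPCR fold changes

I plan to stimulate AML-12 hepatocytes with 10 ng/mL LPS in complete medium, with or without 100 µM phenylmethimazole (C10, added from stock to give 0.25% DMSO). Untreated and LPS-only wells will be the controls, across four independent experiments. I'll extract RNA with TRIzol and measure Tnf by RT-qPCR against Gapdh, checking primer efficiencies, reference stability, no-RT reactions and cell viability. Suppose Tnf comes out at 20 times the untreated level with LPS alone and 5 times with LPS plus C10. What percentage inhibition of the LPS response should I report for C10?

The LPS response is the rise above the untreated level of 1. It is therefore 19 units with LPS alone and 4 with treatment, a reduction of 15/19, or 79%. The alternative figure of 75% describes total expression, including baseline.

Attributing that reduction depends on what the cells experience. A hepatocyte in the treated well meets both 100 µM C10 and about 35 mM DMSO, whereas one in the LPS-only well meets neither. DMSO enters within minutes and remains throughout TLR4 signalling, NF-κB activation and Tnf transcription. It can dampen inflammatory signalling at concentrations that leave cells healthy, so normal viability and stable Gapdh would not reveal its contribution.

At 0.25%, DMSO is unlikely to explain the entire fall, but partial suppression is credible and would matter to a quoted percentage. For illustration, if solvent alone lowered induction from 20-fold to 15-fold, C10's inhibition would be 71%. If it lowered induction to 10-fold, the figure would be 56%. The planned wells cannot distinguish these cases from an inert solvent.

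The supportable statement is that C10 in 0.25% DMSO reduced the LPS-induced rise in Tnf mRNA by 79% relative to LPS alone, which may overstate the effect of C10 itself. To obtain that figure, add LPS plus 0.25% DMSO and DMSO-only wells with matched timing. With expression normalised to DMSO alone, report 100 × (V − C)/(V − 1), where V is the fold change for LPS plus vehicle and C is that for LPS plus C10.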